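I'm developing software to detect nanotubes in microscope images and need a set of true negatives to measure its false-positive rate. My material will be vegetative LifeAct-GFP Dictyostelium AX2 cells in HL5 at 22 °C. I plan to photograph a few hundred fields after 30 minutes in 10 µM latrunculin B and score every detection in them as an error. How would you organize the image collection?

The detail that matters is that your negatives come from latrunculin-treated Dictyostelium. Although the tubes are built on F-actin, 10 µM latrunculin B makes them more than ten times as frequent in these cells. About a third of cells will be linked, against a few percent normally. Your software would be penalized for finding real tubes, and tuning away those supposed errors would teach it to miss them.

Collect negatives with 50 µM cytochalasin D, which leaves no detectable tubes even alongside latrunculin B. Verify this in your strain first.

1. Split one culture into four dishes: vehicle, 10 µM latrunculin B, 50 µM cytochalasin D, and both drugs. Bring DMSO to the same level in each.
2. Keep your medium, temperature and 30-minute exposure. These effects are known for 20 to 60 minutes in vegetative cells, and may not carry over to starved cells or other media.
3. Image the cells alive, because fixation damages tubes. Use brightfield or a membrane stain imaged promptly. Both drugs act on actin, so LifeAct cannot decide whether a tube is present.
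4. Count tubes and cells by eye with the dish identities hidden. The software under test should not certify its own negatives.
5. Compare the combination with latrunculin alone. This is the decisive comparison, since untreated cultures have only around one tube per hundred cells and can look empty by chance.
6. Wash out the drugs and check that the cells resume their usual shape and movement. Most of the latrunculin increase should be gone in half an hour. Good health at 50 µM cytochalasin D has yet to be demonstrated, so don't skip this step.

If tubes survive cytochalasin D or the cells stay impaired, try another dose or inhibitor before collecting. If tubes persist or rise with latrunculin, are absent from both cytochalasin dishes, and the cells recover, use the cytochalasin D fields as your negative set.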